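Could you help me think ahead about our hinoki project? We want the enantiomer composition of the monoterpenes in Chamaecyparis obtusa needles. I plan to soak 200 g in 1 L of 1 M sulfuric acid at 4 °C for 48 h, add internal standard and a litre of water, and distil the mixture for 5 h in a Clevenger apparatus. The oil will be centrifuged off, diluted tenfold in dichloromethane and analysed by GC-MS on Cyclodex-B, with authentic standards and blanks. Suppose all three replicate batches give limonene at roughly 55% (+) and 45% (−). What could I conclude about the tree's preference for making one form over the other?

Let's follow the limonene. It starts in the needle's resin cavities alongside sabinene, pinenes and oxygenated terpenes such as terpinyl acetate. During the soak, cold and poor water solubility offer some protection. But we never remove the acid, so after dilution we boil everything in roughly 0.5 M sulfuric acid for five hours.

Could heat alone scramble the ratio? At 100 °C in neutral water, limonene and α-pinene largely keep their configuration. Hot acid is different. Protonating limonene gives the α-terpinyl cation, which can become terpineol or achiral terpinolene and terpinenes. Reversible protonation and double-bond migration can return either limonene enantiomer. Meanwhile, pinenes and terpinyl acetate feed the same cation, making limonene that the tree never made. These precursors can rival or exceed the native limonene, so the distortion could be large, even though some oil escapes early into the trap.

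From there, evaporation, centrifugation and dilution treat both enantiomers equally, and the column faithfully reports what we collected. Our standards and blanks cannot reveal what happened in the pot, and three batches would simply repeat the same chemistry.

So we could conclude only that the processed oil is 55:45. It has probably been pushed towards racemic, and the tree could have a strong preference. We should extract fresh needles in cold solvent without acid and compare that with a neutral distillation. Running enantiopure limonene, and separately α-pinene and terpinyl acetate, through the acid procedure would show how much is scrambled or newly formed.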